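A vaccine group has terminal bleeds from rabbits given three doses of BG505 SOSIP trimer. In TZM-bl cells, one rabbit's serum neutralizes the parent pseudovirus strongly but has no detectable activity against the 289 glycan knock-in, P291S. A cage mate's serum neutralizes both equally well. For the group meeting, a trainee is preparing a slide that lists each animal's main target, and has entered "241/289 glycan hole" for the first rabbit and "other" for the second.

The slide could credit the hole with a response that belongs to C3/V4, and it leaves a possible C3/465 response unidentified.

**1. Why is the first rabbit's total loss of activity insufficient?**

P291S also stops antibodies to the adjacent C3/V4 surface, either because the new glycan obstructs them or because the proline is gone. Both specificities can therefore give a flat curve. This warning comes from few antibodies and plasmas, so the trainee must check whether it applies here.

**2. Which measurements would help?**

Titrate both sera against the parent and the three single knock-ins, S241N, P291S and T465N. In the same run, include mutants lacking glycan 339, 363 or 392 and mutants altered at 357–360 or 396. If serum is short, keep all three knock-ins plus 339 and 357–360. Known hole antibodies should still neutralize most C3/V4 mutants, and a broadly neutralizing control will expose general shifts in sensitivity.

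Relative activity is 100 × mutant ID50 / parent ID50. Count anything under 50% as a loss, using a lower threshold if replicates differ nearly twofold.

**3. Which outcomes justify which labels?**

The first rabbit's label gains support if S241N reduces activity while the C3/V4 mutants largely do not. Some fusion-peptide antibodies are also blocked by S241N, so confirm the footprint, for example by negative-stain imaging of isolated Fabs on the trimer.

If S241N is tolerated and activity instead depends on 357–360 or 396 together with glycans 339/392, the evidence favors guinea pig-type C3/V4. Verify glycan dependence by changing the site's asparagine and its serine or threonine separately, since both should cause escape. Losses against both S241N and C3/V4 mutants may mean two responses, each scored separately. P291S loss alone stays unresolved.

For the cage mate, loss at 357–360 or 396 establishes only "C3-region." Additional T465N loss, with S241N and P291S tolerated, favors C3/465. That label remains provisional because T465N is untested on guinea pig C3/V4 antibodies.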